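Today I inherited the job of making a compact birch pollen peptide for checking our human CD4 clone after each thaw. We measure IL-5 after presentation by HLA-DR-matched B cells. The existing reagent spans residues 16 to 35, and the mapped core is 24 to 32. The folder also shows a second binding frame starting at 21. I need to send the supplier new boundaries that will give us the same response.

The usual move would be to start at 22, two residues before the core, keeping the standard backbone contacts and losing the second frame. Its flaw is that residues 20 and 21 may be helping the frame I want. I could sacrifice severalfold in potency to cure competition that nobody has demonstrated.

I will therefore default to native 20 to 35, which begins at P-4. A thaw check does not require a single register, so 21 stays unless removing it helps. I won't substitute core anchors, which risks recognition, or count on glycine padding, which supplies length without the side chains.

Support for this rule is narrow and comes from mouse work, so I will titrate the parent with starts at 20, 21 and 22, plus a control with glycines at 20 and 21. All will share their C-terminus and terminal chemistry. I will fit IL-5 = baseline + (maximum − baseline) × dose / (EC50 + dose). Any replacement must retain the parent's EC50 and maximum in repeated runs.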